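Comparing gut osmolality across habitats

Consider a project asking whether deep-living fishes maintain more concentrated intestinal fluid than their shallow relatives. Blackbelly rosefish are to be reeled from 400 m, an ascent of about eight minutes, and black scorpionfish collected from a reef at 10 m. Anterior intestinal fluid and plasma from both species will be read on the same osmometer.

Immediate dissection looks like the most faithful approach, particularly as rosefish have no swim bladder. However, their anterior fluid on deck has about 50% higher osmolality, more than three times the Na⁺ and less Mg²⁺ than after laboratory recovery. A difference that large could pass for an adaptation to depth. Entry of seawater during capture is the probable cause, although it awaits confirmation. Plasma osmolality is also elevated on deck.

First, base the resting comparison on recovered fish. Hold rosefish at 6°C and scorpionfish at their reef temperature. Take samples at capture from both as well, since the rosefish response cannot be assumed for another species or collection method. Expect recovered rosefish gut fluid to match plasma, near 330 mOsm. How closely this represents animals feeding at depth remains an open question.

Second, sample on staggered dates until the values stop changing. Allow weeks, with daily water changes.

Third, test for seawater entry. Fast recovered fish equally and add a non-absorbed tracer to the water of two groups. Sample one undisturbed and the other straight after a tow that lasts as long, and warms as much, as the ascent.

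Fourth, if towing does admit seawater, try flagging deck fish whose anterior osmolality is clearly above plasma. Estimate their seawater fraction as (deck Na⁺ − recovered Na⁺) / (seawater Na⁺ − recovered Na⁺). The screen has not been validated and the formula assumes simple mixing, so compare both with the tracer before use.

Finally, let the tow determine the reporting. If it changes nothing, feeding, pressure and decompression could still explain the gap, so give both sets of values and call neither the wild baseline. If it raises tracer and Na⁺ and lowers Mg²⁺, treat deck samples as affected by capture and compare the species using recovered fish.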